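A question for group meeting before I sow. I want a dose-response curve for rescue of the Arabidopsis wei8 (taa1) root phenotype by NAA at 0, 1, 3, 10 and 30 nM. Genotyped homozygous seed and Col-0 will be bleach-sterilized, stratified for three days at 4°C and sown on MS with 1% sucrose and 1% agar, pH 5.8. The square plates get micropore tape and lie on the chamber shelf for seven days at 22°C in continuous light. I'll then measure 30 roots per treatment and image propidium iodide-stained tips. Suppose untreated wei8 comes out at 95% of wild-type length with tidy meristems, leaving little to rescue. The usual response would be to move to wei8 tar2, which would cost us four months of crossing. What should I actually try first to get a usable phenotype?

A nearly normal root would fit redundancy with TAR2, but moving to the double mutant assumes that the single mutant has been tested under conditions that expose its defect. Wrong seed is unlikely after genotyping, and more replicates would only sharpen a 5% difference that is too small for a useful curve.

The cheapest untested choices are how the plates sit and when they receive light. A week spent on those compares well with four months of crossing, and the two should be considered together, because a weakness may appear only under a particular combination. That argument justifies a pilot, but it cannot name the combination or promise a large effect.

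The useful recipe is an empirical one, with no established explanation. Vertical growth for three days in darkness followed by four in continuous light gives the wei8 single mutant strongly disturbed root gravitropism and meristem degeneration, defects usually associated with wei8 tar2. Horizontal plates in constant light leave it looking nearly normal.

The first thing to try is therefore the existing seed on that vertical, dark-then-light regime, with the medium, stratification and temperature unchanged. Sow 30 seeds of each genotype side by side, with a flat, continuously lit set for comparison, since the effect rests on limited evidence and needs confirming locally. Col-0 should grow downward with organized tips, while wei8 should wander and show collapsing meristems under propidium iodide. When that difference is clear, run the five NAA doses under the new regime, plotting downward distance divided by root length and the fraction of intact meristems.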